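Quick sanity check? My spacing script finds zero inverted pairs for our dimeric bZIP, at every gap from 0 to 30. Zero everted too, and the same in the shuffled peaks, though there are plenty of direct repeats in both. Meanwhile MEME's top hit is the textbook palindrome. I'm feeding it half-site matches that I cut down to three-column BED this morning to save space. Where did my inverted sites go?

They almost certainly went with the strand column. BED stores strand in column six, so cutting to three columns removed the orientation. Your script is probably treating every match as plus strand, which makes every pair a direct repeat. That explains why the shuffled peaks also give zero, where chance alone should produce inverted and everted pairs. MEME reads the sequences themselves, so it still sees the palindrome.

Go back to the original matches, or rerun the scan on both strands, and keep all six columns. Use gzip if space matters. Discard today's direct repeat counts too, since they mix all three orientations, and make the script stop with an error when strand is missing.

Before the full run, try one peak with an obvious MEME palindrome. It should give one plus and one minus match, called as an inverted pair. In the shuffled set, expect direct, inverted and everted pairs at roughly 2:1:1.

If inverted pairs return but the palindrome is still missing, check how you define the gap. bZIP half-sites abut or share a central base, so the real site can fall at a gap of minus one, or lower with longer half-site models. Allow negative gaps, and avoid merging overlapping matches.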